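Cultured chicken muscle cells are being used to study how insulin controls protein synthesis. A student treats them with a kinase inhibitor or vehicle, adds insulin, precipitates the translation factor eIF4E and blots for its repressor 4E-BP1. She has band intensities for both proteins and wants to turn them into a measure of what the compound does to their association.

Let R be the 4E-BP1 signal divided by precipitated eIF4E. Because differences in binding can persist through extraction, R can reflect how much complex existed at harvest.

That amount depends on the resting level, B, and the fraction, f, that insulin releases. With comparable recovery across samples:

R(resting) = B

R(insulin) = B × (1 − f)

Her measurements supply only the second equation, which has two unknowns. A higher value with drug could mean either a larger B or a smaller f. Insulin promotes phosphorylation and release of 4E-BP1, so an inhibitor can raise R above the vehicle value without strengthening resting binding at all.

The design follows from this. She must first run an insulin-only time course to confirm release and locate its plateau. She then measures resting and stimulated R under each treatment, in at least three independent experiments, scaling resting vehicle to 1. Subtraction gives:

R(insulin) − R(resting) = −B × f

If B stays near 1, complete release gives about −1 and complete blockade gives about 0. This identifies prevented release, although it cannot locate the drug's target, since blocking the insulin receptor would also reduce f.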